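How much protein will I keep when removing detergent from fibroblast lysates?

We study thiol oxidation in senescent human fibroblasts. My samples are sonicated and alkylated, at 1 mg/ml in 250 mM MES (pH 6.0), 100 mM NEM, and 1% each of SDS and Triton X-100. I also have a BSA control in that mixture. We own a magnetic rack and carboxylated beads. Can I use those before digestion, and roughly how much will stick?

Best answer: Yes, and around nine tenths or better should stick, including the BSA. The technique is SP3, and your samples are ready for it without neutralizing or removing NEM.

People often predict failure because both the beads and SDS-coated proteins are anionic, or because folded BSA is fairly ethanol tolerant. Neither fact predicts capture well. Binding seems to come from unfolded protein aggregating once the ethanol goes in.

Give 200 µl of lysate five minutes of mixing with 40 µl of beads (50 µg/µl). Shake another five with 400 µl of absolute ethanol, then rack for two. After two washes with 80% ethanol, digest on the beads with trypsin and Lys-C (each 1:100 by mass) in 50 mM HEPES, pH 7.7, and pool two elutions.

Only a few sample types have been characterized, so run your binding supernatant on a gel beside known amounts of input. Its concentration times its volume, over the mass loaded, is your loss. Don't judge binding by final peptide yield, which can be about 50% in a good prep.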